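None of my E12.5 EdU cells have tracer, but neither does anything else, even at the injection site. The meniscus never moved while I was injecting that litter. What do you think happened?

The tracer almost certainly never left the pipette, most likely because the tip was blocked. A motionless meniscus and an empty injection site both point to failed delivery, so this litter tells you nothing about where your E12.5 cells project.

Before the next surgery, load a pipette, put its tip in a drop of mineral oil under the microscope and eject at your usual settings. The result helps separate these causes:

1. A clog is likeliest, from tracer aggregates, dried solution or tissue. If nothing comes out but a fresh pipette works, that's your answer. Spin the tracer briefly, load from the top, and keep the tip wet between animals.
2. The tip may be too fine or the pressure too low. If flow starts when you raise the pressure or trim the tip, use an opening of about 20 to 30 µm, beveled if possible, and recalibrate.
3. Pressure may not be reaching the liquid, which I'd suspect if even a fresh, wide tip fails. Check the gas supply, valve, tubing and holder gasket. On an oil-filled injector, refill without bubbles and confirm that the plunger advances.

If it flows on the bench but stops in the brain, it's plugging on entry. Open the skull and nick the dura first, then go slightly past your target and back up before injecting. If the rig still won't deliver, a Hamilton syringe with a fine needle will do for larger targets.

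Next time, eject a test droplet before each animal and watch the meniscus against a mark. In a capillary with a 0.5 mm bore, 100 nl moves it about 0.5 mm. Adding about 0.05% Fast Green makes it easier to follow. Wait a few minutes before withdrawing to limit backflow.

Keep these brains, since they're still good for EdU laminar position and marker staining. Any littermates you haven't perfused could be reinjected, if your protocol and age window allow.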